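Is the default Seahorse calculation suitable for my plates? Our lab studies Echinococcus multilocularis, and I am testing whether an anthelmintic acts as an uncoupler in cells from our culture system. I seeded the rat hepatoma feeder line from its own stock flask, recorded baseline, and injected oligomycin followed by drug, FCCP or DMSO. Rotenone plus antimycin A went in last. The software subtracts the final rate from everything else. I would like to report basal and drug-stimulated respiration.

Yes, keep the default. The subtraction works when rotenone and antimycin A shut down the respiratory chain, as they do in rat hepatoma cells. Expect the trace to settle at roughly 20–30% of its starting rate.

The exception you might hear about in an Echinococcus lab concerns the parasite's own intact germinal layer cells. Limited evidence indicates that they can be insensitive to those inhibitors despite having mitochondria that respond to uncouplers. Subtraction then erases real respiration. Your wells were seeded from the feeder stock, so that concern does not apply.

For each well, take the final plateau as non-mitochondrial oxygen consumption. Subtract it from the last baseline reading to get basal respiration, from the reading after oligomycin to get proton leak, and from the peak after the drug to get stimulated respiration. Compare the rise over leak with your DMSO and FCCP wells in at least three independent runs, and state the concentrations. Before calling the drug an uncoupler, check that it also lowers membrane potential.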